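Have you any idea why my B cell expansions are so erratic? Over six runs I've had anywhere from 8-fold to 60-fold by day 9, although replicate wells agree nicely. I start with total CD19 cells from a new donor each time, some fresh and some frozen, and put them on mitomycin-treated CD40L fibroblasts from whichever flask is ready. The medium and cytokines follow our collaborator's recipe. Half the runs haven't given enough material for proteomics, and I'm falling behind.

My best bet is the feeders. Agreeing replicates point to something that changes between runs, and "whichever flask is ready" means that passage, confluence, CD40L expression and response to mitomycin all vary. Grow one large batch of early-passage, subconfluent cells, confirm CD40L by flow, and treat them together, typically with 10 µg/mL mitomycin C for two to three hours. Wash at least three times and freeze single-use vials. Plate a fixed viable number the day before each run.

Next comes the donor. Total CD19 cells contain very different proportions of naive and memory cells, which expand and differentiate differently. Stain each input for CD27 and IgD, and purify naive cells if your question allows it. Some donor spread will remain, so bank plenty of vials from each.

Mixing fresh and frozen cells adds a third variable, because thawed cells can count as live and then die overnight. I'd use frozen throughout, rest them for an hour or two, and count just before seeding. Look back at your six runs today, since this becomes the leading suspect if the poor ones were all frozen.

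To separate the causes in one experiment, thaw three donors, ideally including a previous good and poor grower, and put each on the new feeder bank and on feeders from two routine flasks. Count live B cells on days 1, 5 and 9. Differences that follow the feeders or the donor identify the source, while a large day 1 loss points to thawing. If growth stalls only after day 5, split earlier and stay below about a million cells per mL, with half-medium changes and fresh cytokines every two to three days. If the recipe has IL-4 alongside IL-21, include wells without IL-4, since it can reduce survival and yield, especially on high-CD40L feeders. Omitting it also changes switching and the proteome, so use one recipe for all samples you'll compare.

You needn't hold up the proteomics meanwhile. Seed for 8-fold expansion plus a margin, so about 1.6 million cells for a harvest of 10 million, adding wells at the same density. Remove feeders consistently, wash in PBS and freeze the pellets for processing together. Ask your facility about low-input preparation too, as any small harvests you saved may be enough.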